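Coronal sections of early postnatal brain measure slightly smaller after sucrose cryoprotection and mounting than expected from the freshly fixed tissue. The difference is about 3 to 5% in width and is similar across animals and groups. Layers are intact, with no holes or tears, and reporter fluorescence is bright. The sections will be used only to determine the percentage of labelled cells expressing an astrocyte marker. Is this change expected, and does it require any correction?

Yes, this is expected, and no correction is needed. A 3 to 5% reduction in width is modest for early postnatal brain after sucrose cryoprotection and mounting, largely reflecting water loss. Intact layers, bright fluorescence and similar shrinkage across groups all indicate that the processing worked well.

Your readout is the number of labelled cells expressing the marker divided by the total number of labelled cells. Shrinkage brings those cells slightly closer together but changes neither number, so the percentage is unaffected. It would matter only if you later measured densities, distances or volumes.

Keep the protocol as it is and go ahead with counting, using anatomical landmarks to match regions between animals.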